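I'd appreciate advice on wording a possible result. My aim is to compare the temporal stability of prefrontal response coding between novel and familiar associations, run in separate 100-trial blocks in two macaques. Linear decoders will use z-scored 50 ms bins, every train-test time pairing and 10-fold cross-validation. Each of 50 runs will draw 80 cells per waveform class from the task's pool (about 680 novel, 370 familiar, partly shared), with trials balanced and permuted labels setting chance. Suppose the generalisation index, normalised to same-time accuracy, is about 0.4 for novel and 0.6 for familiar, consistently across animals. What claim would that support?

It would support saying that the prefrontal population code for response direction generalises better across time for familiar than for novel associations. You could write: "In both monkeys, response coding was more temporally stable for familiar associations (generalisation index about 0.6 versus 0.4)."

Normalising to same-time accuracy means the index reflects how well a code transfers between moments, largely apart from how strong it is. Equal cell counts and balanced trials also keep the decoders comparable.

The pools overlap only partly, so could the gap reflect which neurons you happened to record? That would require one pool to be systematically richer in stable cells, for example through different recording sites or selection rules, and nothing you describe suggests this. With hundreds of cells per pool, chance differences in composition should be small beside a gap of 0.2, and the shared cells reduce them further. Chance sampling is also unlikely to favour familiar associations by that much in each animal separately, so the population-level claim stands.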